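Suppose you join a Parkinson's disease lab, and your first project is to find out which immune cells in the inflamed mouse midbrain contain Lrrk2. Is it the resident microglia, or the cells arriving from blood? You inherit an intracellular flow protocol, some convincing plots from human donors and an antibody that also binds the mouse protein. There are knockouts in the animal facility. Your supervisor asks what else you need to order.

Most of you would say wild-type mice, and you might then get two histograms sitting on top of each other. In culture, mouse macrophages hold only about a fifth as much of this protein as ours do. That can be too little to rise above background, and another clone faces the same shortage.

So the decision that matters most is on the order form. Get JAX 012466, a BAC transgenic that overexpresses unmutated mouse Lrrk2 from its own promoter and brings macrophages to roughly human levels. Those are your measurement animals. Put knockouts in every run, and add a few nontransgenic littermates.

Begin with spleen. Stain the surface markers, fix, permeabilize and titrate Alexa Fluor 647-conjugated c41-2. You want the concentration that best separates transgenic from knockout among live CD45-positive, CD11b-positive cells. If transgenics separate and littermates don't, native protein is below your detection limit. If neither does, troubleshoot your stain.

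Now, a healthy perfused brain has hardly any monocytes, so you must recruit them. Inject 10 µg of α-synuclein fibrils bilaterally into the midbrain, give controls saline, and collect at 72 hours. Digest the perfused midbrain in 1 mg/mL collagenase IV and 20 µg/mL DNase I for 35 minutes at 37°C.

Within CD11b-positive cells, exclude Ly6G-positive neutrophils, then divide CD45-low microglia from CD45-high infiltrates. Keep infiltrates with and without Ly6C, because the negative ones can be brightest. For each population in each tissue, subtract the parallel knockout median from the transgenic median. Expect signal in both infiltrate subsets and little or none in microglia or T cells. Each animal's blood tells you whether recruited cells have more.

The evidence here is thin and rests on one antibody, so take your spleen pilot seriously. Report your results as overexpression, which may change cell behavior, and never read a negative stain as absence. If you need native levels, immunoblot sorted cells.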